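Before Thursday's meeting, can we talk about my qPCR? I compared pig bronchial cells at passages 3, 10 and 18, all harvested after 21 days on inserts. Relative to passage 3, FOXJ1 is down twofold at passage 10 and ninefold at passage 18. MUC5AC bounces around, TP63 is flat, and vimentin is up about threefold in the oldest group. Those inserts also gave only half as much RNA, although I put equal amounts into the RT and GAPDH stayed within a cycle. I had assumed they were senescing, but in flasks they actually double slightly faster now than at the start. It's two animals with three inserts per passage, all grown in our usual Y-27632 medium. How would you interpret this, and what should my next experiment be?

This looks more like culture selection than senescence: faster growing cells are taking over and differentiating poorly. Flat TP63 doesn't establish potency, vimentin suggests a partial mesenchymal shift, and lower RNA yield probably means a thinner or detaching epithelium. With two animals, treat it as a trend and don't interpret MUC5AC yet.

I'd next differentiate passages 3, 10 and 18 side by side, ideally adding a third pig.

- Follow TEER and detachment, then measure cell number, height and ciliation at day 21.
- Costain vimentin and KRT5. Double positive cells support an epithelial shift, while vimentin alone suggests fibroblasts.
- Test for mycoplasma, add a second reference gene, and karyotype passage 18 if the defect repeats.

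Long feeder-free expansion at ambient oxygen can leave pig airway cells growing well but failing on inserts. Whether that starts by passage 18 is uncertain, so expand your next isolate at both 2% and ambient O₂, then differentiate both at ambient with Y-27632 kept in.

For Thursday, plot each pig separately, and meanwhile keep important experiments near passage 3.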